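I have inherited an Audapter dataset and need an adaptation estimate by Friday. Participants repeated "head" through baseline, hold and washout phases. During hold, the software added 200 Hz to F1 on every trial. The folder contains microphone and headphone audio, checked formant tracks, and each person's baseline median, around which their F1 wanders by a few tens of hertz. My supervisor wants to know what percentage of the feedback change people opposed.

I will subtract each person's mean baseline F1 from their late hold mean, then calculate percent compensation as −100 × change / 200 Hz.

Can I use the programmed value as the denominator? I would distrust it if the software were shrinking natural deviations toward a median, because tracking and filtering errors can dominate the tiny intended remainder. Here, though, every trial received the same 200 Hz addition, which is large beside those errors. Nothing depends on canceling small fluctuations. The ordinary calculation stands, and I will report its group mean and confidence interval.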